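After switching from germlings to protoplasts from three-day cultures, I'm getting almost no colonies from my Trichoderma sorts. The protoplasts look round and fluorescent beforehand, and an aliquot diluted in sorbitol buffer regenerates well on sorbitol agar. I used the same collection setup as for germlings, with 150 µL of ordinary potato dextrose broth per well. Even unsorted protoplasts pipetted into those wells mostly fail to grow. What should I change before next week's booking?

Add osmotic support to the collection wells. Ordinary potato dextrose broth is almost certainly bursting your protoplasts, which lack the wall that protected the germlings. Your unsorted control reproduces the failure without the sorter, and growth on sorbitol agar shows that the preparation is viable.

1. Make the broth with 1 to 1.2 M sorbitol, matching your successful agar. Mixing equal volumes of double-strength broth and 2 to 2.4 M sorbitol is convenient. Keep 150 µL per well.

2. Test it this week by pipetting the same dilution, perhaps 20 to 50 protoplasts per well, into plain broth, sorbitol broth and wells of sorbitol agar. If agar does clearly better, sort onto that, since protoplasts often regenerate less well in liquid. Include an aliquot diluted in water before plating to reveal colonies arising from spores or hyphal fragments.

3. Keep the sample in sorbitol buffer throughout, filter it gently through a 40 µm mesh, and sort soon after preparation. Use a 100 µm or larger nozzle at about 20 psi or less. Ordinary sheath is often tolerated because contact is brief, and single droplets barely dilute the well.

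4. On the day, sort rows of 1, 10 and 100 events per well, alongside pipetted controls. Expect some empty wells regardless, since protoplasts can look healthy yet lack a nucleus. Use the recovery rate to decide how many plates future sorts need.

5. Incubate at about 28 °C without shaking, protected from evaporation, and allow a week before scoring wells as empty. If you use antibiotic selection, let the walls regenerate overnight before adding it.

If pipetted controls now grow but sorted ones don't, check droplet alignment first, then try lower pressure and a viability dye to exclude damaged cells. As a fallback, bulk sort into a tube of sorbitol medium, keeping sheath below about a tenth of the final volume, and plate in a soft sorbitol agar overlay.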